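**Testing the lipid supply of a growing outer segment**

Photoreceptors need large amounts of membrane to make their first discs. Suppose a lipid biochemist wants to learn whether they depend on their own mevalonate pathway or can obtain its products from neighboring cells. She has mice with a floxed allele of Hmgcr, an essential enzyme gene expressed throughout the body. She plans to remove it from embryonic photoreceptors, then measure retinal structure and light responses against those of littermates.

Such an experiment works only if the neighbors keep the enzyme. Ordering any strain called Crx-Cre does not ensure this. The 12-kb promoter version also deletes in parts of the brain and in the pigment epithelium, itself a potential lipid supplier. Disordered layers and poor growth could then be mistaken for consequences of photoreceptor metabolism.

The appropriate driver is the 219-kb BAC-Crx-Cre, which has no detectable activity in that epithelium. Support for this choice comes from chaperone genes alone, so the investigator verifies it with a tdTomato reporter, examining photoreceptors, epithelium, and Crx-expressing bipolar cells.

She next crosses Cre-positive heterozygotes to homozygous floxed mice, obtaining about one knockout in four if the loci are unlinked. She confirms enzyme loss in stained sections, since the inner retina contributes protein to homogenates. Histology and electron microscopy on postnatal day 9 reveal layering and disc formation. Electroretinography near day 15 and histology near day 17 complete the series. Waiting until four weeks risks confusing cells that never matured with cells that have died.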